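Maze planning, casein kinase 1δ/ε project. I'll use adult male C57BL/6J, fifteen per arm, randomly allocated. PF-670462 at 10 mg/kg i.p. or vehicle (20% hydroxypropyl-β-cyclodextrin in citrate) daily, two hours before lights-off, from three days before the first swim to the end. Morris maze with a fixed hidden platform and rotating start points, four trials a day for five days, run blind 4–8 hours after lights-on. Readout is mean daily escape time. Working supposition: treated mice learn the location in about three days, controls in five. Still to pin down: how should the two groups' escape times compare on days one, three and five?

Escape time reflects how far a mouse swims, how fast it goes and how long it floats, so I need to consider whether something besides knowing the location could move it.

Repeated dosing could affect strength or coordination. To hide or mimic a two-day learning advantage, though, it would need to change swimming substantially, since learning commonly cuts escape time by half or more. Dosing two hours before lights-off puts my trials 18–22 hours after the last injection on a 12:12 cycle. PF-670462 is short-lived in mice, so little should remain, and I have no particular reason to expect lasting weakness. A motor effect should also show from the first swim, after three days of pretreatment, and tracked speed and path length would expose it.

Casein kinase 1δ/ε inhibition also delays the circadian clock, an effect that can outlast the drug. The groups might therefore swim at somewhat different internal times. However, the light cycle keeps opposing that shift, and testing in the middle of the light phase leaves both groups in their rest period even with a delay of a couple of hours. That could bear on why learning differs, but is unlikely to overturn the curves. If learning were no different, I'd expect largely overlapping curves, whereas a pure speed change would alter times without shortening paths.

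On my supposition, I expect similar, long escape times on day one, perhaps with a slight treated advantage from learning within the four trials. Day three should show the clearest gap, with treated mice near their plateau and controls still searching. By day five, controls should have largely caught up. As rough illustrations with a 60-second limit, that means 45–50 seconds for both, then about 15 for treated mice versus 30 for controls, and finally about 15 for both.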